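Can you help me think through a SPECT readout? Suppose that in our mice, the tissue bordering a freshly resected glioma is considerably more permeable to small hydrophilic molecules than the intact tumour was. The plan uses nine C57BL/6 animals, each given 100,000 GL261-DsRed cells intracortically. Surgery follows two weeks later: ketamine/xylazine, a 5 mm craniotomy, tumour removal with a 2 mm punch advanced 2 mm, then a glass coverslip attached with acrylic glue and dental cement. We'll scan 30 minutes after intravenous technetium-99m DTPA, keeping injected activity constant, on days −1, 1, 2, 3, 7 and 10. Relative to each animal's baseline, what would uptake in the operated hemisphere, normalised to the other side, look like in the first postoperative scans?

The obvious expectation is a rise above baseline. Technetium-99m DTPA is small and hydrophilic, is largely excluded by an intact blood–brain barrier, and accumulates where that barrier leaks.

What could undo this is that surgery removes the tissue responsible for the baseline signal, so a leakier margin might still give fewer total counts if it were very small. However, the punch removes only about 6 mm³. As a rough estimate, a disturbed rim just 0.5 mm thick around its sides and floor would occupy about 11 mm³. Even a rim half that thick would approach the volume removed, and you are supposing it is considerably more permeable. Any residual tumour would keep contributing too, while the opposite hemisphere should remain a low, fairly stable reference.

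The expected rise therefore holds. The operated-to-contralateral ratio should exceed each animal's day −1 value in the first postoperative scans, with uptake concentrated around the cavity. How quickly it subsides depends on barrier repair, which your later scans will follow.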